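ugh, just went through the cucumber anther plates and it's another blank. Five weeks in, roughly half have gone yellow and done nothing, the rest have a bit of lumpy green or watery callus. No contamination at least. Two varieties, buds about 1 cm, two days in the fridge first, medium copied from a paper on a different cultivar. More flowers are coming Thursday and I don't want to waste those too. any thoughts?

Cucumber anthers are stubborn even when everything is done right. My best bet is that the medium doesn't suit your varieties, but bud stage is the easiest thing to fix by Thursday.

- Check the stage first. Squash anthers from buds of about 5 to 15 mm in acetocarmine, separately for each variety, and plate the size with mostly mid to late uninucleate microspores. If your 1 cm buds already match, suspect the variety and medium.
- Compare pretreatments, since cultivars differ. Give half the usual two days at 4 °C, and plate the rest fresh with one or two days at 32 °C in the dark before moving to 25 °C.
- Split each group between your medium and one with half the auxin, aiming for three dishes per combination per variety. Trim off the filaments, which readily make ordinary diploid callus.

Don't bin everything yet. Move any firm, nodular callus to medium with little or no auxin for another month, and discard the watery stuff. Any resulting plants will need checking, as they could come from the anther wall.

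If you get female flowers too, try sliced unpollinated ovaries, picked the day before opening, on MS with about 0.04 mg/L thidiazuron, starting with three dark days at 35 °C. If the anthers fail again, I'd switch to that or to irradiated pollen with embryo rescue, the better established route in cucumber.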